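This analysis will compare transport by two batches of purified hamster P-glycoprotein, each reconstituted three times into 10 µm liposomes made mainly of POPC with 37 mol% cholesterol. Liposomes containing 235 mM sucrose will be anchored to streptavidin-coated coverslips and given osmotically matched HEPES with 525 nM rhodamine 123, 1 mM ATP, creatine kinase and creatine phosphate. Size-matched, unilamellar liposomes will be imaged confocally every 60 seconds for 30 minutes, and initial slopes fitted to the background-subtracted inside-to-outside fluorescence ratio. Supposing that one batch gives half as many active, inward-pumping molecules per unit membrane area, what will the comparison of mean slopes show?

The batch with half as many active, inward-pumping molecules should give the lower mean slope, with an ATP-dependent uptake rate about half that of the other batch.

Early in the run, pumping is proportional to the number of working transporters per unit area. Matching liposome size gives both batches the same surface-to-volume ratio, both see the same dye concentration, and the regenerating system keeps ATP steady. The difference in pump density therefore carries through to the rate at which the lumen brightens.

Rhodamine 123 can also cross the bilayer unaided, so some of each slope will be passive entry. To erase or reverse the difference, that entry would have to swamp pumping or be considerably faster in the weaker batch. The dye is largely charged, 37 mol% cholesterol makes the membrane tighter, and both batches use the same lipids, so passive entry should add a similar baseline to each. This preserves the ranking and the absolute gap, while moving the ratio towards one. For illustration, pumping rates of 10 and 5 with a shared baseline of 2 would give slopes of 12 and 7.

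We will fit the early, linear part of each trace and compare batches using the three reconstitution means as replicates. A lower slope will be read as less transport activity per unit membrane area, with an exact fold difference quoted only after subtracting a no-ATP slope.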